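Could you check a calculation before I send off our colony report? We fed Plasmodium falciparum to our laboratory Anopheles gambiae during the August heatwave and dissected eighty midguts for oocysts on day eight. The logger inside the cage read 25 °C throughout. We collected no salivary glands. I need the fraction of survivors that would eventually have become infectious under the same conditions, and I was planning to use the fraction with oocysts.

Your cage stayed at 25 °C, which settles the matter. Oocyst prevalence overstates eventual infectiousness in this pairing above about 28 °C, where many established infections never yield gland sporozoites, and possibly near the cold limit too. At your temperature, nearly all oocyst-positive mosquitoes that live long enough become gland-positive, whatever the weather outside.

Go ahead as planned. Divide the number of positive midguts by eighty, attach a binomial confidence interval, and report that as the expected eventual infectious fraction among survivors, stating that it was inferred from oocysts.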